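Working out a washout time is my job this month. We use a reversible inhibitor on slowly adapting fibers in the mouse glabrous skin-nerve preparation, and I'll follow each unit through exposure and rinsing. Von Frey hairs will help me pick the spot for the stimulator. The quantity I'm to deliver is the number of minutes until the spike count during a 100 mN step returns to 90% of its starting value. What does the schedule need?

An inhibitor, falling spike counts and von Frey hairs make me think of the trouble with tied thresholds. That arises when someone takes matching filament medians as proof that a drug leaves threshold alone, although the gaps between filament forces leave room for a shift.

My endpoint, though, is a spike count at one controlled force. The hairs only tell me where to put the probe, and no threshold enters the answer. Force steps measure exactly what I've been asked for, so the standard time course will do.

I'll keep the oxygenated bath at 32°C, isolate a unit and position the tip. A few 10-second presses at 100 mN, a minute apart, will give me the starting count. Then I'll add the inhibitor, let the response settle, begin rinsing and repeat the same press at regular intervals.

For each fiber I'll divide the counts by its starting average and find when they regain 90%. I'll hand over the median recovery time and its spread.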